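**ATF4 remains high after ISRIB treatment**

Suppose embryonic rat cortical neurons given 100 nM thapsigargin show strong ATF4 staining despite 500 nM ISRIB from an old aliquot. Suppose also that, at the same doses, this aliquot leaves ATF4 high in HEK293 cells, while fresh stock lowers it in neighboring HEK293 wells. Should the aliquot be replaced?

Yes. The neuronal staining alone would not condemn it, since in these neurons at these doses, working ISRIB can restore some protein synthesis with little effect on ATF4. Labs differ on that finding, so when judging a neuronal response, check both translation and ATF4 under stress, with and without the drug.

Here, however, the aliquot also fails in HEK293 cells, where ATF4 does report ISRIB activity. The fresh stock's success alongside it shows that the assay works, which puts the fault in the tube. Discard the old aliquot and continue with fresh stock.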